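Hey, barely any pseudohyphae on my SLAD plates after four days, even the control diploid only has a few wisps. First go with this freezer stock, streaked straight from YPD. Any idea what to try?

My best bet is that it's early and the cells carried over nitrogen from YPD, especially if the streaks were heavy. Keep those plates at 30 °C in a loose bag until day seven, then inspect isolated colonies under a 10x objective, since crowded ones filament poorly.

Meanwhile, grow a fresh overnight, wash twice in sterile water and spread 50 to 100 cells per plate. Try three or four separate colonies from the stock.

The next suspect is the medium. Use 1.7 g/L yeast nitrogen base without amino acids or ammonium sulfate, 50 µM ammonium sulfate, 2% glucose and 2% agar, rinsed several times in water. Check the bottle, because base labeled only "without amino acids" contains plenty of ammonium. Add only the supplements your strains require, as amino acids supply nitrogen too.

Finally, confirm that the stock is a filamentous background such as Σ1278b (S288C and W303 carry defective FLO8), is MATa/MATα by PCR, and grows on glycerol.

The quickest way to separate these is to plate washed cells beside a proven diploid, ideally on both your SLAD and a batch known to work. If both strains fail only on yours, remake the plates. If only your strain fails, get a fresh isolate.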